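Dissolved polymer is used to make suspended beads clump and settle. For coated polystyrene beads, doses of short chains calculated from long chains are far too low, possibly because small coils enter the coating. Every trial tube may stay dispersed. The general lesson is that an extrapolation carries along the behaviour of its starting material.

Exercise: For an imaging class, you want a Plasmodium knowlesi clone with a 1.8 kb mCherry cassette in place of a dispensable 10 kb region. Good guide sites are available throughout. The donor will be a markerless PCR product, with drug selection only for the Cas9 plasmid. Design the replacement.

Solution: Most designers would begin with a limit learned in different material, that homology must sit close to a cut. Such limits make the unfamiliar case appear to obey the familiar one's rates. Other organisms stand in for the long chains, and cut distance for the dose calculation. This time the error is pessimistic, predicting that one guide will require hundreds of clones, so you would reject the simplest design.

This parasite tolerates distance well, with a gradual loss that longer homology largely repairs. On sparse evidence, arms 5 kb from the cut yield about one edited parasite in seven at 400 bp, and one in two at 800 bp. Choose a single central guide and arms of at least 800 bp, making a 3.4 kb donor. After recovery, measure the red fraction, and check about ten clones for both junctions and the deletion.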